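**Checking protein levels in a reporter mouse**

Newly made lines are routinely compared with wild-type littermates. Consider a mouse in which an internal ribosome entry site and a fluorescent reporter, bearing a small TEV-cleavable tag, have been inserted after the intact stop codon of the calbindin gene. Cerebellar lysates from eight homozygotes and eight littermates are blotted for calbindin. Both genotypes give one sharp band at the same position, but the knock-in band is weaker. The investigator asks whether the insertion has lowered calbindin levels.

Begin by establishing which polypeptide the antibody sees in each genotype. When a tag is fused to the measured protein, even a few kilodaltons can smear the band and create an apparent shortage. A cleavable fusion is therefore assessed by running both genotypes with and without protease and estimating abundance from the digested samples.

In this line, translation of calbindin ends at its normal stop codon, and the tagged reporter is made as a separate chain. Both genotypes produce the same calbindin molecule. TEV would have nothing to remove from it, and standard quantification applies.

Use a dilution series to choose a load within the linear range, and run the genotypes on the same gel. Subtract background from each band and normalize to total protein in its lane. Divide the knock-in mean by the wild-type mean, and calculate a confidence interval with the animal as the unit of replication.

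An interval lying wholly below one supports a real reduction. Such an outcome is biologically plausible, because insertions in an untranslated region can alter the stability or translation of a transcript.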